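Desthiobiotin, a handle for pulling molecules onto beads, can spoil a probe meant to identify a drug's RNA targets. Built in beforehand, it raises background enough to hide the true target, probably because it or its linker clings to RNA. Anything attached before a selective binding step can change what gets selected.

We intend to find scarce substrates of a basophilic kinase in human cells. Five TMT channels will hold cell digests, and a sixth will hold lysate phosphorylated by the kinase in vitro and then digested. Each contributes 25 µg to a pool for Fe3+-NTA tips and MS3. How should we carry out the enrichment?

TMT stands where the handle does, and binding to iron is the selective step. The probe gains unwanted partners, but the known effect here is loss. Labeled phosphopeptides tend to pass through Fe3+-NTA and TiO2 in conditions that work without labels, including 6% acetic acid for Fe3+-NTA. Real substrates could go undetected, and the boosting channel would be depleted too.

Probe chemists can attach their handle afterwards. Our design pools labeled samples first, so we adapt the loading instead.

1. Equilibrate the tip and dissolve the desalted pool in aqueous 0.5% acetic acid, about pH 3.
2. Load, retaining the flow-through.
3. Wash with 1% trifluoroacetic acid in 80% acetonitrile, then 0.5% acetic acid.
4. Elute with 200 mM ammonium dihydrogen phosphate and desalt.
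5. Determine recovery from TMT-labeled standards added before and after enrichment.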